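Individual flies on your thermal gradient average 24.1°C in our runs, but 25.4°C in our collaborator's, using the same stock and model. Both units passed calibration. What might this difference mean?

My best bet is that the flies experience different temperatures from those the units report. Calibration may only check the sensors, while a cooler room, a different lid or poor contact with the plate changes conditions at fly height. Tape the same fine thermocouple at five or six positions in each lane, with the lid on, and convert fly positions using those measured profiles. If the gap disappears, you have your explanation.

Next I'd suspect rearing and timing. Preference depends on rearing temperature, age and feeding, with hungry flies choosing cooler spots. It also rises by roughly 1 to 1.5°C across the light phase, so morning versus late afternoon testing could explain the whole difference. Agree on one protocol, such as fed males aged three to five days, reared at 25°C and tested in the same two-hour window after lights on. Single flies usually settle in about three minutes, so short trials help you stay within that window, once you've checked on both rigs that they agree with 20-minute readings. Match lighting and humidity too, since both influence where flies settle.

Scoring is the other likely source. Including flies stuck at the cold end pulls the mean down, so compare distributions and analyze each other's recordings. While doing that, check that 1.3°C exceeds your usual variation between days. With only a run or two per lab, it could be noise.

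If those checks don't settle it, exchange flies and test both labs' cultures in alternating runs at each site, aiming for about 30 flies per culture over at least three days. A difference that follows the site points to the rig, room or handling. One that follows the flies points to their history, and if it survives two generations of common rearing, the stocks have probably diverged and you should restart from one source.

Both values are plausible for wild-type flies, so neither lab need be wrong. If the offset persists, compare each experimental group with its own concurrent controls and include lab as a factor when combining results.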